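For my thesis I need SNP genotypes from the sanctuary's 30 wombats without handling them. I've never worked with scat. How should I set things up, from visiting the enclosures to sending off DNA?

I'd wash fresh scats in lysis buffer at collection, extract the wash with a kit, and send the DNA for a targeted SNP assay. Choose the provider first, because most scat DNA is microbial and standard RAD or DArTseq often struggles with it. Ask whether they have a short-amplicon or capture panel for your wombat species, and what input they need. If not, they'll need to design one from existing sequence data or tissue, and 100 to 200 informative SNPs will cover identity and most parentage questions. Ask the sanctuary vet about archived blood or tissue, and check ethics and permit requirements.

Have keepers clear the enclosures in the evening, then collect firm, moist scats at first light, or ideally within two hours of defecation. Aim for three per animal on different days. In shared pens, feed each wombat a different vet-approved marker, such as coloured food-grade glitter, or use cameras. Otherwise, collect extra and sort individuals by genotype, though that won't give you their names.

With fresh gloves each time, put one scat in a roomy tube prefilled with your kit's starting volume of lysis buffer. Shake well without breaking it to wash the whole surface, where the wombat cells are, then remove it. Soaking alone, or freezing scats to shave later, can leave many more loci uncalled. Label the tube with animal, pen and date, carry it on ice, freeze promptly at -20 °C, and extract within a month. Keep a second scat in plenty of 95% ethanol as a backup.

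Extract away from PCR products, using a kit with inhibitor removal, such as PowerFecal Pro, which starts with 800 µl of CD1 buffer. The wash goes straight into the first step. Include a blank in each batch and elute in 60 to 100 µl. Rank extracts with a short nuclear wombat qPCR, since Qubit also counts bacterial DNA, and run a 1:10 dilution to spot inhibition. If a wash gives too little, remove the backup scat from its ethanol, spin down the liquid and extract the sediment.

Take five animals all the way through genotyping before collecting the rest. Washing may work less well on large or overnight wombat scats, so settle your buffer volume and shaking time now, and compare call rates against swabs. For those, roll a swab wetted in lysis buffer over the whole surface of another scat and snap it into 0.5 to 1 ml of buffer. Then send the best two extracts per wombat, so you can measure genotyping error, in well-sealed plates on dry ice, keeping half of each extract yourself.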